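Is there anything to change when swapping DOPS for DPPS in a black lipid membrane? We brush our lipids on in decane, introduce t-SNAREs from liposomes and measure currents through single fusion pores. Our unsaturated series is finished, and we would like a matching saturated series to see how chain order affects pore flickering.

**Best answer:** Yes. DPPS barely dissolves in decane, so even a membrane that seals may be short of it, and keeping DOPS cannot test saturated chains. Suspend 80:20 DOPC:DPPS in water at 30 mM, and add 1 µL of t-SNARE liposomes to 5 µL. Vacuum-dry this over the aperture for an hour. Fill the cup with buffer, press on its top to unplug the hole, fill the other chamber, and reseal with a brush dipped in plain decane. Repeat your unsaturated series this way, or preparation will be confounded with composition.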